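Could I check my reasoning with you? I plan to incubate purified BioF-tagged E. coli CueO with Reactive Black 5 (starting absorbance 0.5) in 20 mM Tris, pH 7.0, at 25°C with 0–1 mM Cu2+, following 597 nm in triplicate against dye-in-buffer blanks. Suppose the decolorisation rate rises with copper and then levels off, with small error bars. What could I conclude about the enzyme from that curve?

Let's start with what copper could be doing in this tube. CueO has its core catalytic coppers, plus a labile copper site near the methionine-rich region covering the substrate entrance. Filling that site helps pass electrons from organic substrates to the type 1 copper. We would therefore expect added copper to speed dye oxidation until the site fills or another step becomes limiting.

Now we should ask whether Cu2+ could bleach the dye by itself, since a blank without copper would miss that. To explain our curve, it would have to oxidise a substantial share of the dye on the same timescale as the enzyme. But Reactive Black 5 is a sulfonated azo dye that resists oxidation, and Cu2+ bound by Tris at neutral pH and 25°C is a weak oxidant. We have added no peroxide or reductant to drive radical chemistry, and CueO reduces oxygen to water. Direct bleaching should therefore be negligible. Copper binding might shift the dye's spectrum slightly, but Tris competes for the metal, and we would expect mainly an initial offset rather than sustained fading. Including 1 mM copper in a blank would document this easily, though I'd expect it to stay flat.

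That binding by Tris does matter for how we label the horizontal axis. We are plotting total added copper, and free copper is considerably lower. This affects where the curve bends without undermining the activation itself.

So we can conclude that BioF-tagged CueO decolorises Reactive Black 5 and that its activity is stimulated by copper in a saturable way, consistent with the enzyme's known labile copper site. The start of the plateau gives us a sensible working copper concentration. We should report the half-maximal concentration as an apparent value for this buffer and dye concentration, rather than as the site's binding constant.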